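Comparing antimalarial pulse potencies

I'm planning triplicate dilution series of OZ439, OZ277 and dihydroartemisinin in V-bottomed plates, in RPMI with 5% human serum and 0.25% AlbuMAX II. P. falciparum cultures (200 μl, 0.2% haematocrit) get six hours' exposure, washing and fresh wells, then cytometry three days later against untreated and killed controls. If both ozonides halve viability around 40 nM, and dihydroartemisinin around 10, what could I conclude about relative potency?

If this ranking were wrong despite good controls, I would first suspect that the pulse never ended. Lipophilic ozonides, especially OZ439, can stick to plastic and leach back after washing, which neither untreated nor killed wells would reveal. But moving the cells to fresh wells leaves that reservoir behind, and serum and AlbuMAX help keep drug extractable. Only about 0.4 μl of packed cells travels onward. Roughly several percent of a 40 nM dose would need to survive washing to sustain active low-nanomolar levels, which seems unlikely with repeated washes in complete medium.

I would next consider unequal exposure during the pulse. Dihydroartemisinin decomposes appreciably over hours in medium, and protein binding differs between the compounds. These effects could matter for potency per free molecule, but they are part of what a comparison of added concentrations in this medium measures.

I would conclude that dihydroartemisinin is about four times as potent as either ozonide in a six-hour pulse, with OZ439 and OZ277 similar to each other. That applies to nominal concentrations in this medium, for the strain and stage tested. It doesn't rank clinical efficacy, where their very different half-lives matter.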